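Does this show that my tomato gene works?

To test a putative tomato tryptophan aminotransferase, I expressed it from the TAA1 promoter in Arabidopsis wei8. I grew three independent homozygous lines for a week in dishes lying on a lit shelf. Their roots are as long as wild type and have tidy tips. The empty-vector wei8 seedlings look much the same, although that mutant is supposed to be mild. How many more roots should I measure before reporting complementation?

Best answer: Change the growth conditions before adding roots. Your empty-vector plants have almost no defect to rescue, so an inactive gene would give the same picture. On horizontal plates in constant light, wei8 roots are close to normal. On vertical plates moved from darkness into light, they show badly disturbed gravitropism and meristem degeneration, more familiar from wei8 tar2.

Sow wild type, empty-vector wei8 and your transgenics side by side on replicate plates. Stratify for three days at 4°C and give two hours of light. Stand the plates upright at about 22°C for three dark days, then keep them upright through four days of continuous light.

Photograph the undisturbed roots and divide each root's downward distance from base to tip by its length. Straight downward growth scores one. Then count degenerated meristems in propidium iodide-stained tips by confocal microscopy. Complementation should shift both measures toward wild type.

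The enhancement has limited documentation, so establish how many of your empty-vector roots are affected. If they still look healthy, compare orientations and light schedules until the controls separate.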